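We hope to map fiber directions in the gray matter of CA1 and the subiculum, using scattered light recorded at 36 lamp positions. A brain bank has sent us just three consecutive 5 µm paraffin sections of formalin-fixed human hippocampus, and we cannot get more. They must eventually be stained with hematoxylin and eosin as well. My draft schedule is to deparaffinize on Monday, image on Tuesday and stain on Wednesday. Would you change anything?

Move imaging to Monday, before any slide touches xylene. Paraffin probably supplies optical contrast around fine fibers. Your schedule would image the tissue at its most transparent, leaving the alveus measurable but CA1 noisy, and Wednesday's stain would only partly repair that.

Scan all three as received, setting an unsaturated exposure and holding it for all 36 positions. This advice rests on sparse evidence, so make sure the gray matter maps are coherent and agree across your sections while the wax is still there. Then dewax, stain and rescan for anatomical reference.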